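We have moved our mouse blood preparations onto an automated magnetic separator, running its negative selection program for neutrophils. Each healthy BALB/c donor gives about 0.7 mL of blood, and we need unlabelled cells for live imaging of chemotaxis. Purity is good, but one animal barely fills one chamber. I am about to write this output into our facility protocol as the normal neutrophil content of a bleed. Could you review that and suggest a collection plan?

That entry would mistake what the separator returns for what the blood contains. Mouse neutrophils often have platelets attached, and these aggregates are probably removed with the unwanted cells. Automating the magnet does not prevent this, and a slow spin clears only unattached platelets.

Stain whole blood for Ly6G and CD41. If double-positive events are common, try removing platelets in the animal before collection. With ethics approval, give about 2 µg/g of depleting anti-GPIbα intravenously, several hours to a day ahead, and give controls an isotype antibody. Handle the mice gently, and use CD41 to verify a platelet drop exceeding 90%.

Bleed terminally into anticoagulant and count neutrophils before and after the run. Output divided by input is your recovery. Yield may double or better, but the evidence is thin and your reagents may behave differently. Put depletion in the protocol if recovery rises while purity, viability, CD62L, CD11b and chemotaxis match the controls. Exempt users who need the donor's platelets or study native platelet-neutrophil complexes.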